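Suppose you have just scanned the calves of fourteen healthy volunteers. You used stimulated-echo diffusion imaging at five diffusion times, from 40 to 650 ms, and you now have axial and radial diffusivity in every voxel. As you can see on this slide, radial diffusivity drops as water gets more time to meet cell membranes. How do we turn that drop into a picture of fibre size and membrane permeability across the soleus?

Calibrate the free diffusivity, D0, before mapping anything. Average radial diffusivity over the muscle, and fit the random permeable barrier model with all three parameters free. Expect D0 near nine-tenths of long-time axial diffusivity, though histology hasn't confirmed that. Scale everyone's axial value by your group's fraction, fix D0 there, and keep the time scale τ near the regional results. Why bother? Unscaled axial diffusivity probably overshoots, shrinking your diameters and inflating permeability. You wouldn't notice, because even random parameters look like muscle. And once you constrain the fit, permeability largely hands back your chosen D0 and τ limits.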